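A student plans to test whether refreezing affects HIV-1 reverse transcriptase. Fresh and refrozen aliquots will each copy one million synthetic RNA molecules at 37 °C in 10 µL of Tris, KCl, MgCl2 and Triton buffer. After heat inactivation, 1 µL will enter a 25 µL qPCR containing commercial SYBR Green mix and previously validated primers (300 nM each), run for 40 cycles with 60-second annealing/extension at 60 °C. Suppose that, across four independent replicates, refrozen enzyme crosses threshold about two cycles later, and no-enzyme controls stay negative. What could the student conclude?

Turning a cycle difference into a fold difference assumes that both samples amplify with the same efficiency, ideally doubling each cycle. That method was built on clean DNA, and it relies on a well-behaved amplicon, little inhibitor and enough starting copies to avoid sampling noise. I want to check whether this cDNA reaction has those properties.

The template is a defined synthetic sequence, without genomic background or tissue inhibitors. The primers are validated, their concentration is ordinary, and 60 seconds is ample for a typical qPCR product. Each well receives the equivalent of 100,000 RNA molecules, so even 1% conversion would supply about a thousand cDNAs. I see little reason for efficiency to shift across such a narrow range of input.

What if the reaction falls short of doubling? At 90% efficiency, two cycles represent 3.6-fold rather than fourfold, and at 80% they represent 3.2-fold. That changes the estimate modestly and leaves its direction intact. To create the whole gap from equal amounts of cDNA, the refrozen samples would need a consistently lower amplification factor, by roughly 5% per cycle over 25 cycles.

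Could carryover do that? Reverse transcriptase can inhibit PCR, but here it is heat-inactivated. The salts and Triton are diluted 25-fold and are the same in both groups, so I cannot see them causing a selective delay. The negative no-enzyme controls also argue against contaminating DNA or the PCR polymerase copying the RNA.

I would conclude that refreezing reduced the enzyme's activity under these conditions, giving roughly three- to fourfold less cDNA, or about 25 to 30% of the fresh yield. A dilution series of fresh enzyme would convert that yield into a more exact percentage of activity remaining. In practice, the student should store the enzyme in single-use aliquots.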